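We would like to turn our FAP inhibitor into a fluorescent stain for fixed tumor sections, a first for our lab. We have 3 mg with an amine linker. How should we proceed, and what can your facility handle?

I would make two conjugates, Alexa Fluor 488 and sulfo-Cy5, and try them on frozen sections first. FAP inhibitors need a folded active site, which is unlikely to survive formalin and paraffin processing or return with antigen retrieval. If you only have paraffin blocks, use a validated FAP antibody.

Choose the dye for binding first, since it is about as large as the inhibitor and acts as part of the ligand. Sulfo-Cy5 avoids much of the tissue autofluorescence and is less sticky than plain Cy5, but a cyanine, including Alexa Fluor 647, can weaken binding where a sulfonated rhodamine like Alexa Fluor 488 does not. FAP may rank them differently, hence the pair. Sulfo-Cy3 is an option if you lack a far-red channel.

For each, dissolve 0.5 mg of inhibitor in about 100 µL of dry DMSO, then add 5 equivalents of DIPEA and 1.2 equivalents of dye NHS ester. Leave it for two hours at room temperature in the dark, purify by reverse-phase HPLC, and confirm by LC-MS. Quantify by dye absorbance and freeze in aliquots. Even a modest yield will stain hundreds of sections. Compare each IC50 with the parent's on recombinant FAP, including probe-only wells for dye interference.

Start with unfixed 10 µm cryosections and 10, 50 and 250 nM probe in buffered saline with 1% BSA for an hour. Avoid serum, which contains soluble FAP. Wash three times for two minutes in cold buffer, fix for ten minutes in 4% formaldehyde, and image promptly, because the probe may not be fixed in place. If you must fix first, compare brief cold acetone and light formaldehyde fixation against unfixed tissue. Test both probes, since fixation can abolish staining by one and spare the other.

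On adjacent sections, include no probe, a FAP antibody, and a block with 100-fold excess unlabeled inhibitor. In most carcinomas, real signal should be mainly stromal and disappear with the block.

I can't speak for a particular facility, but a chemistry core can usually handle coupling, purification and LC-MS, while a histology core covers sectioning and often imaging. Send them the structure, salt form, purity, tissue preparation and microscope channels, and keep at least half your inhibitor for blocking and a second attempt.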